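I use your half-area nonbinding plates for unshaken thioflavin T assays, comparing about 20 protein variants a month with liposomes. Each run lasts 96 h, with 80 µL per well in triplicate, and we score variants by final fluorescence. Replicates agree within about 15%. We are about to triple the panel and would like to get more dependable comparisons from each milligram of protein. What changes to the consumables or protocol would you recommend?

I would move to 384-well plates and score variants by half-time as well as final fluorescence. Your 15% agreement is respectable, but ThT brightness depends on fibril structure as well as amount, so a reproducible endpoint can still rank variants wrongly.

Choose black, clear-bottom plates with the same nonbinding surface and start at 40 µL per well, which halves protein use. Low-volume versions at 20 to 25 µL would cover the tripled panel with your present amount, although evaporation and pipetting become less forgiving. Seal firmly with foil, fill the outer wells with water and read from below. Reverse pipetting and a brief spin will limit bubbles.

Before switching, run wild type and a fast, a slow and a weak variant in both formats, because well geometry can alter nucleation. If ranking or precision suffers, keep your half-area plates and try 50 µL, which still saves over a third.

If your protein is α-synuclein, also check that 96 h is long enough. On DMPS vesicles, slow variants can sit at baseline or a false plateau for 200 to 300 h, then far outshine wild type. Other conditions may differ, so follow the half-area pilot for 400 to 600 h, with 0.01% azide and the wild-type plateau below 1% of the detector range. If the ranking changes, lengthen your runs or treat them as comparing early rates only.

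Read every 10 to 15 minutes, keeping the interval fixed because plate movement provides some agitation. If the reader is shared, three or four readings a day still add useful information. Report half-times only for curves that plateau, one per rise, and otherwise compare the time at which signal leaves baseline. With liposomes, the plateau may reflect available lipid, so hold the lipid-to-protein ratio, vesicle size and vesicle age constant.

Keep the triplicates, scatter them across the plate, and express results relative to wild type on that plate. Include blanks containing liposomes and dye. Remove existing aggregates by size exclusion, measure the concentration afterwards and freeze single-use aliquots, since traces of seed can outweigh a mutation.

Spend some of the saved protein on repeating interesting variants from an independent prep. For those, also pool the finished wells, pellet the aggregates and run the supernatant beside starting material on a gel. Include a fresh protein and liposome mixture to account for lipid-bound protein pelleting. This shows whether brighter really means more aggregated.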